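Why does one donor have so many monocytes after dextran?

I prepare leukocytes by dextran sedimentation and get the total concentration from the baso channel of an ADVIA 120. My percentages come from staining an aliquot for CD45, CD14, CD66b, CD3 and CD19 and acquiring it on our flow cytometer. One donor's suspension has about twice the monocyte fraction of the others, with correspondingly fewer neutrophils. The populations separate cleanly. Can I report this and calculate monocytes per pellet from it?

Yes, go ahead. Extra monocytes and missing neutrophils after dextran would be suspect if the percentages came from the ADVIA's own differential. Isolation makes neutrophils release myeloperoxidase, and an analyser that sorts cells by this enzyme puts some of them in its monocyte gate.

Your percentages come from surface lineage markers, however. A neutrophil that has lost peroxidase is still CD66b-positive and remains distinguishable from a CD14-bright monocyte. The only number you take from the ADVIA is the baso total, which relies on nuclear features and is also unaffected. There is nothing to correct and no need for another differential.

Apply your ordinary flow checks for debris, doublets and compensation, and express monocytes as a fraction of all CD45-positive leukocytes. Multiply the total concentration by the volume pelleted to get cells per pellet, then multiply by that fraction. For example, two million cells at 12% would contain 240,000 monocytes.

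Report the value as the composition of that donor's preparation, and state that it was measured by flow cytometry.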